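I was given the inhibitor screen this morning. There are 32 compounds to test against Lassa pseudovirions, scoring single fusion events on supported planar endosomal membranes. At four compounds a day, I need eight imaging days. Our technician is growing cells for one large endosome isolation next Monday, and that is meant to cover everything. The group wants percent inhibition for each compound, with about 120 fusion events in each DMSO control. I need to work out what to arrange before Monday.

Above all, I must tell the technician today that the endosomes go at 4 °C and must never be frozen. Aliquots at −80 °C would be the natural choice, but thawed endosomes can make badly formed membranes that have lost the ability to support fusion. Docking survives, so I could mistake the damage for inhibition, dead particles or a missed pH drop. By the time a control warned me, the whole batch would be gone.

Next comes the calendar. Refrigeration gives me two weeks, so I will book all eight days between Tuesday and the Friday of the following week, making membranes as needed. Daily isolations are unnecessary, although overruns and biological replicates will need new ones.

While the material is fresh, I will check that the membrane is smooth and measure baseline efficiency, meaning the number fused divided by the number docked.

Every session then gets the same inspection and its own DMSO control. If particles land but control fusion collapses, I will stop, examine the membrane and find out whether the tube froze accidentally.

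For each compound, I will calculate inhibition as 1 − (compound efficiency / DMSO efficiency), taking both from the same day and batch. I expect to lose about a quarter of the fusion over two weeks, so comparing with the baseline could credit a useless late compound with 25% inhibition.

I also need enough particles. The number docked should be 120 divided by the current control efficiency. If efficiency were 0.40, that would be 300, and at 0.30 it would be 400. I won't assume a steady decline, and I will replace the batch if it loses substantially more than a quarter.

The evidence behind that figure is slim, so I will use it only for planning and never to correct data. If we ever have to freeze, I will first try a small portion, perhaps with cryoprotectant, and compare appearance and fusion with unfrozen endosomes from that isolation.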